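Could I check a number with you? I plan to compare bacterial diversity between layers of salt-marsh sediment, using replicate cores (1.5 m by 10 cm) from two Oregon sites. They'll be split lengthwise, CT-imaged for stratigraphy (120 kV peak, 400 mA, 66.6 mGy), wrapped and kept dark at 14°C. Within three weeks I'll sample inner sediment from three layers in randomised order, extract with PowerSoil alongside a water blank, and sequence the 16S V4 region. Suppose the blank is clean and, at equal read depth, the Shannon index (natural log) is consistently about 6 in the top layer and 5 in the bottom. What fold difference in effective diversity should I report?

Let's start by converting the index. Effective diversity is e raised to Shannon, so we have about 403 equally common sequence types on top and 148 at the bottom.

Could the scan distort that? We are giving 0.067 Gy, whereas killing 90% of even sensitive bacteria takes tens of grays, several hundred times more. Roughly, we expect one double-strand break per thousand genomes, and V4 is only about 250 bases out of millions. Template loss is negligible, and dead cells would still amplify.

Could storage? Oxygen generally penetrates only millimetres into wet, reduced mud, against centimetres of thickness in each half-core, so we avoid most of it by sampling well away from cut faces and root channels. Three weeks does allow some growth, but halving effective diversity would take a new type reaching roughly 20% of reads. That is unlikely in undisturbed inner sediment near field temperature.

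Could we run out of reads? A typical few tens of thousands comfortably exceeds a few hundred effective types, so the index isn't near its ceiling.

We can report about 2.7-fold higher effective 16S diversity in the top layer, or 63% lower at the bottom. For the interval, we exponentiate the confidence limits of the mean within-core Shannon difference.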